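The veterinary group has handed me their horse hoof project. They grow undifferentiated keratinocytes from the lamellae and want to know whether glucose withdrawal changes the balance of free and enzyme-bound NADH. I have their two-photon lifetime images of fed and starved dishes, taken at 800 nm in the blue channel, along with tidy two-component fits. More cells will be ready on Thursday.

Those tidy fits don't tell me what is glowing. Even undifferentiated keratinocytes are full of keratin, whose blue emission decays in about 1.5 ns and would be counted as bound NADH. It overlaps mitochondria, so I can't mask it away. Its share climbs steeply from about 780 nm, which means reacquiring at 720–750 nm.

On Thursday I'll first sweep 725–810 nm on these cells and on fibroblasts. If only the hoof cells climb toward 1.5 ns, I'll suspect keratin. Some may persist at short wavelengths, so I also want keratin immunoblots and, if feasible, a knockdown before calling either amplitude free or bound.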